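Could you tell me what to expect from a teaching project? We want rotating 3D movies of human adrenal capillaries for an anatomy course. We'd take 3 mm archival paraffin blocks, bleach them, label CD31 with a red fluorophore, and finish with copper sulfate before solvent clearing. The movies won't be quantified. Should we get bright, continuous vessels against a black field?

You may get the black field without the bright vessels. Your recipe tackles background only once the dye is in the tissue, and a treatment that puts out one source of fluorescence can put out another sitting beside it.

Copper will dim the adrenal pigment, but in thick cleared tissue it can take the antibody signal down too, probably by acting on the dye itself. The faintest capillaries would go first, and your students would see dead ends in a connected network. I can't say how much your particular dye would lose, and experience differs from lab to lab.

Do the copper treatment before any antibody goes in. After the bleach and its washes, three dark hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, is enough. Give two PBS washes of an hour and one overnight, then stain. The pigment stays subdued through weeks of staining and clearing.

Try it first on neighboring pieces, one pretreated and one without copper, with no-primary controls. Keep the microscope settings the same, and look for less background with undiminished vessel signal above it.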